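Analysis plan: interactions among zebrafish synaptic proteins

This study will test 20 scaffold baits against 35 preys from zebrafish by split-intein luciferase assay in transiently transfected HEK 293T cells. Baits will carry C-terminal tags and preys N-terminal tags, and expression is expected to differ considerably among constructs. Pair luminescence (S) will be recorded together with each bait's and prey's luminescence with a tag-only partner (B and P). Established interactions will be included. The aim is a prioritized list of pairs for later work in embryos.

**Rationale.** The primary measure will be each pair's elevation above a regression line fitted to presumed negatives. In this assay and host, background increases approximately fivefold across each tenfold interval of B × P. The quotient S/(B × P) consequently over-adjusts pairs at the upper end and offers little gain over unadjusted luminescence. Scoring against the line discriminates interactions better than either.

**Reference set.** Approximately 80 combinations judged unlikely to interact will be assembled from the study's baits and preys. They will be selected to cover the candidates' range of B × P and assayed in triplicate in the same experiment as the candidates, established interactions and tag-only controls for all proteins.

**Model and score.** The equation log S = α + β·log(B × P) will be fitted to the reference set exclusively, with base-ten logarithms. Both coefficients will be estimated from this screen. Every pair will then receive

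score = log S − α − β·log(B × P).

Scores of zero and one correspond to predicted background and ten times that level, respectively.

**Diagnostics.** Portions of the reference set will be left out in turn, and their scores plotted against log(B × P), where they should form a horizontal band. A weak or curved fit will prompt a test of readout linearity and direct measurement of expression before any list is issued. Candidates whose products fall outside the reference range will be flagged. Should β prove close to one, simple division will be accepted as adequate.

**Calling and interpretation.** The threshold chosen for this study is the 95th percentile of reference scores, corresponding to roughly 95% specificity. Pairs below it will not be declared non-interacting, since true interactions can score low, and about half would be missed at a threshold excluding all negatives. Pairs above it will advance to work in embryos in descending order of score.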